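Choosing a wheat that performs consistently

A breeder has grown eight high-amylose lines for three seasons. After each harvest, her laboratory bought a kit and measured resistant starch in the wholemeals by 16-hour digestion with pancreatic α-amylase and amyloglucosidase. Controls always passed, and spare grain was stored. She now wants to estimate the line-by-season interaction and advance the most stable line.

Fitting the model straight away would confuse season with enzyme lot. A different pancreatic α-amylase lot can double a wholemeal's reading while leaving kit controls and purified starch almost unchanged. Because flours shift unequally, the enzyme can create an apparent interaction that survives scaling to each season's mean.

The breeder should first rebuild her data. She mills retained grain from all seasons identically and assays it with one recorded lot, using at least three biological replicates and a dry-weight basis. Seasons are mixed within runs, and each run includes kit controls and stored normal and high-amylose reference wholemeals.

She then repeats the comparison with a second lot, since even ratios measured side by side can depend on the lot. She fits the model separately to each set and calls a line stable only if both support it. Where they disagree, she reports both.

Evidence for lot effects is narrow and does not show how common they are or which lot is accurate. Her second set tests whether her own choice is sensitive to them.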